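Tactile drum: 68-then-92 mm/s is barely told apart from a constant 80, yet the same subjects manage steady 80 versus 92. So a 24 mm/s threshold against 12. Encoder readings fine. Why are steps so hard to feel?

They may not be. Your step ends at 92 against a constant 80, the same 12 mm/s difference as your steady pair. Someone comparing only final or starting speeds would give just this result. Report (92 − 80)/80 = 0.15 for both tasks, with the full step labelled separately.

That match doesn't prove the strategy. To test feeling the step itself, vary the base speed between intervals so final speed alone is unreliable, and mask the motor noise.

If steps are then hard to feel, touch may be averaging speed over time. If sweep durations match, each half also gives only half as long to judge it, so double each segment's duration. If the threshold falls substantially, limited integration time is the likely cause. If not, try lifting the drum for half a second between speeds, with the same break in constant trials. Improvement there suggests that continuous contact hides the change, through adaptation or the lack of a clear boundary. If neither helps, cue the midpoint with a tone to remove timing uncertainty.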